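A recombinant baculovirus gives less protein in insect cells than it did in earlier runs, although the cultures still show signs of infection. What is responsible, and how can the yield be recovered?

The likeliest cause is serial passage, especially at high multiplicity of infection (MOI), which enriches defective interfering particles and viruses that have lost the insert but still infect.

1. Return to the earliest stock or transfect fresh, verified bacmid. Failing that, plaque purify and screen for expression.
2. Amplify at an MOI of 0.1 or below, and express from passage two or three at an MOI of 3 to 5.
3. Titre both stocks and compare expression at equal MOI, sampling at 48 and 72 hours. If only the fresh virus performs, the old one has deteriorated genetically. If both perform, you were underdosing. If neither does, thaw new cells and infect in log phase above 95% viability.

Keep working stocks dark at 4 °C, and freeze early aliquots at −80 °C.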